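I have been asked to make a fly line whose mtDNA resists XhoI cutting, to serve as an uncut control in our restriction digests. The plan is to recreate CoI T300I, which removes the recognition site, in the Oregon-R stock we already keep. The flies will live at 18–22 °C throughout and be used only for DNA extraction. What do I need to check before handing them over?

Ordinarily I would use the handy stock and confirm just the target, and the flaw in that is that it ignores CoIII 109. T300I kills at 29 °C with leucine there, whereas the commoner proline rescues it. But does this job need lethality? All I need is DNA that stays uncut. The mutation destroys the XhoI site with either residue, and both kinds of mutant are healthy at our temperatures. Genotyping CoIII would change nothing. I will use Oregon-R, sequence the target, and check by digestion that no cuttable copies remain.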